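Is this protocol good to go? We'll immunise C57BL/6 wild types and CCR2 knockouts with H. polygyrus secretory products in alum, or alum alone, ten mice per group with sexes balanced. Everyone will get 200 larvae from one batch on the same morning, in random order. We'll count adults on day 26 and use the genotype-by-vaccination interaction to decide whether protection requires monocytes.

Best answer: Uneven larval infectivity is what people usually raise, and a single batch given in random order deals with it. Look instead at how your test depends on every group being there at the end, when the cells you've removed may help animals endure the challenge. A defect that lowers tolerance of injury tends to strike hardest where there is no other protection, so it can remove the very control that the analysis needs.

For you, the injury is larvae breaking out of the intestinal wall, and the exposed group is the alum-only knockouts. Lose them and the interaction can't be estimated. Keep two and their burdens may misrepresent the group.

At 200 larvae, unvaccinated CCR2 knockouts can die with intestinal bleeding on days 7–9, while vaccinated knockouts survive and clear the infection. Failed repair, escaping bacteria and runaway inflammation are all untested possibilities, and evidence on the death rate is limited.

So challenge a few unvaccinated knockouts from your colony first. Set humane endpoints in advance and monitor weight, pallor, posture and faecal blood on days 6–10. If you see mortality, move that group and matched comparators to days 5–6, which measures establishment but not expulsion. Rewrite the primary analysis as the day 26 difference between vaccinated knockouts and vaccinated wild types, with a confidence interval. Keep wild-type alum controls to confirm the challenge, and publish survival beside the burdens.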